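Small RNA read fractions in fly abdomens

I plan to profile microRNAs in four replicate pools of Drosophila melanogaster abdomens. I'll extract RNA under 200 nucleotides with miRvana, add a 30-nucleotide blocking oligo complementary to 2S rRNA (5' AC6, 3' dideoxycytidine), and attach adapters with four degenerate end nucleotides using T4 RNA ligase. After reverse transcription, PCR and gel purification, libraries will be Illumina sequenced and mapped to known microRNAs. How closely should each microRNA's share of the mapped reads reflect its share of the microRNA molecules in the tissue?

The degenerate adapter ends matter most here. T4 RNA ligase favours certain sequences and structures, and randomised ends reduce that bias considerably, though they do not remove it.

Could the 2S blocker add a distortion of its own? It would have to pair stably with a microRNA, which requires extensive complementarity, and short chance matches will rarely suffice. Both its ends are blocked, so it cannot compete for ligation either. Its effect should be to free reads otherwise spent on 2S rRNA.

Expect read shares to track molecular shares approximately, with many within roughly two- to threefold and some further off. That reliably separates abundant microRNAs from rare ones, but won't rank close neighbours.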